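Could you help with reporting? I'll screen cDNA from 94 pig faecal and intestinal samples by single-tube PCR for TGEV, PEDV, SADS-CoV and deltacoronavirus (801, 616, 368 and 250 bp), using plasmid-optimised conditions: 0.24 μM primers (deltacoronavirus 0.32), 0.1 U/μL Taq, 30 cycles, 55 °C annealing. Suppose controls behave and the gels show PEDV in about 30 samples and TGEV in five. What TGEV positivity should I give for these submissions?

Five out of 94 is 5.3%, so what I need to decide is whether the shared tube is likely to make that count seriously wrong.

My main thought is competition. TGEV gives the longest product, so abundant PEDV could outcompete a weak TGEV template, and optimisation on plasmids may not reproduce that imbalance. However, each target has its own primers, 0.1 U/μL is a generous amount of Taq, and 801 bp is an easy length to amplify. Suppression would mainly arise when a strong target reaches its plateau well before a much scarcer one becomes visible, and such a scarce target may be near the limit of a 30-cycle gel assay anyway.

I can put a rough size on this. About 64 samples have no PEDV to compete. Even if all five TGEV positives lay among those, the same rate applied to the 30 PEDV samples would imply only about two further infections, and all of those would have to be masked to move the figure to around 8%. A much larger error would require TGEV to be both concentrated in PEDV cases and consistently weak there, and nothing described suggests that. Running TGEV alone on the PEDV positives would be a reasonable check if mixed infections are of particular interest, but I would not adjust the count for them.

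I also consider mistaken band identity, but 801 and 616 bp separate clearly on ordinary agarose, and the controls behaved, so I have no particular reason to doubt the five bands.

I would report that TGEV RNA was detected by multiplex RT-PCR in 5 of 94 samples, or 5.3%, with a 95% confidence interval of roughly 2 to 12%. Any samples showing both TGEV and PEDV count among the five, and the figure describes positivity in these submissions, not prevalence in the wider pig population.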